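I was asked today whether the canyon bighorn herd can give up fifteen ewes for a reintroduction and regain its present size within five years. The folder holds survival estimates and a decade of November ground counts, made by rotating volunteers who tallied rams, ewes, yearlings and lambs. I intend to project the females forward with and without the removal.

Recovery time hangs on recruitment, so I need to know who ends up in the ewe column. Volunteers probably put some yearlings of both sexes there, and a different share each November. Applying lambs per recorded ewe to adults could make a suitable donor herd look unable to recover.

I'll use R = lambs / (ewes + every yearling), since swapping labels cannot move that total. Then I must undo the dilution: female lambs = 0.5 × R × (A + 2Y), with adult females A and yearling females Y taken at the same census as the lambs. Each yearling female stands for herself and one male, though neither is being treated as a parent.

I can test this on an imaginary herd of 120 adult ewes, 20 yearlings per sex and 56 lambs. R is 0.35. Adults alone return 42 lambs, adding yearling females once returns 49, and adding them twice returns all 56.

Before running the removal, I'll look for independent evidence on yearling sex ratios, because the doubling assumes equal numbers are encountered.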